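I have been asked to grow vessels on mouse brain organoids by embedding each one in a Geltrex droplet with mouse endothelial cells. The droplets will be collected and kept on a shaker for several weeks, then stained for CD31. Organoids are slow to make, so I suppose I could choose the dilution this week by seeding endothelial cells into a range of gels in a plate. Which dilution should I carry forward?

That plate could mislead me. Human brain endothelial cells barely connect alone in 80% Geltrex, yet form surface networks when embedded with cerebral organoids, perhaps because gel breakdown brings them to the tissue. At 60%, branching is generally better, but droplets break easily during collection and shaking. Mouse tissue could differ, so I will embed about ten organoids each at 60% and 80% with equal cell doses, plus ten at 80% without added cells, then count breakages and stain. I will stay at 80% unless softer droplets survive my handling and give better networks.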